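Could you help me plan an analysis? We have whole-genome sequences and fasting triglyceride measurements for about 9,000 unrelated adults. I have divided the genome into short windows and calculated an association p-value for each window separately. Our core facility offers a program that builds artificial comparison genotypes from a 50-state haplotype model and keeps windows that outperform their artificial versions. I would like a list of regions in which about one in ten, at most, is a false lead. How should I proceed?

Nearby variants are inherited together, so a window tested alone absorbs signal from causal neighbors. Your artificial controls, called knockoffs, must absorb it equally. Hidden Markov model knockoffs may not: with these p-values, even 50 states can exceed the target false discovery rate (FDR), for common and rare variants alike.

Use sequential regression instead. Cluster tightly linked variants, then regress each dosage in turn on correlated neighbors outside its cluster and their existing knockoffs. Add permuted residuals to the fitted values, generating five sets jointly.

Score real and knockoff windows identically as −log10(p), adjusting for ancestry principal components. Each window's margin is its highest score minus the median of the others. Among margins of at least t, count R real winners and K knockoff winners. Keep real winners at the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.10.

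Finally, validate the generator and score together. Simulate hundreds of traits with known causal variants on your genotypes, and average the fraction of selected windows containing none, counting empty lists as zero. Claim 10% FDR only if this supports it.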